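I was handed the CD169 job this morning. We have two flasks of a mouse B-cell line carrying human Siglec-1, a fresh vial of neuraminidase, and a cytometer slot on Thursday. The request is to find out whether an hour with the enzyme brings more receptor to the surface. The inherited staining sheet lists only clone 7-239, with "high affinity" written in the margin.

High affinity won't guarantee a full count. The cells' own sialic acids can shield Siglec-1 from 7-239, so I expect brighter staining after digestion even if no receptor arrives. I need 7D2, which also blocks ligand but barely responds to desialylation. I'll run the clones in separate tubes and calculate enzyme-over-buffer ratios from background-subtracted medians. If only 7-239 rises appreciably across repeats, I'll report unmasking. The evidence behind 7D2 is slim, so if both jump, I'll check abundance by surface biotinylation and immunoblotting.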